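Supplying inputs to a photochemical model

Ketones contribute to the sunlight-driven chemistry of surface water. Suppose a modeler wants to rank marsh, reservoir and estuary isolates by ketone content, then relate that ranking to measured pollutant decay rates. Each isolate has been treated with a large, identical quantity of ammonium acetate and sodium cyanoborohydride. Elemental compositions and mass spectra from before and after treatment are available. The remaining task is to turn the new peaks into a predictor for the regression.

The ranking is meaningful only if each isolate was labeled near its best dose. Excess reagent can roughly halve the amine signal, so a ketone-rich water may appear ketone-poor, and the regression inherits the error. Support for this effect is limited and its mechanism is unknown, which makes a check on each isolate necessary.

First express the doses per oxygen, taking mmol O = sample mg × oxygen fraction / 16. React fresh replicates for 48 hours with 10 equivalents of ammonium and 2 of hydride, with fivefold lower and higher doses and untreated controls. Acidic workup requires a fume hood because of hydrogen cyanide. Retain the condition where both nitrogen-containing intensity and extracted nitrogen crest. Hold time constant, since longer reactions trade carbon recovery for conversion.

Next, match products lying 1.0316 Da higher per ketone, up to three. Require their product-to-precursor ratios to exceed the control ratio by a multiplier, raising it until control pairs yield under 1% as many hits. Enter the abundances as approximate lower bounds, subject to aldehyde interference, and distrust small differences in rank.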